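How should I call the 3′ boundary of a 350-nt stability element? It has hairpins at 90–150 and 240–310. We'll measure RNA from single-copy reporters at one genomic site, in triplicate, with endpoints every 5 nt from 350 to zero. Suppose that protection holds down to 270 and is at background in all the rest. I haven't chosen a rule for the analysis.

Position effects might be the first concern, but your reporters share an integration site. More interesting is that activity would vanish midway through a structure, where the piece left over can be what causes failure. Similarly, infected mice can fare worse lacking one T-cell subset than lacking two, for unknown reasons. In RNA, a hairpin remnant may disrupt the core and make dispensable sequence seem necessary.

That trap depends on a deeper cut restoring activity. Your panel already passes closely beyond both hairpins and on to complete removal, with no recovery in the outcome you describe.

The conventional call therefore stands. Set an activity cutoff from the scatter of your controls, and report the boundary where protection drops, between 265 and 270. Use the construct ending at 270 for further work.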